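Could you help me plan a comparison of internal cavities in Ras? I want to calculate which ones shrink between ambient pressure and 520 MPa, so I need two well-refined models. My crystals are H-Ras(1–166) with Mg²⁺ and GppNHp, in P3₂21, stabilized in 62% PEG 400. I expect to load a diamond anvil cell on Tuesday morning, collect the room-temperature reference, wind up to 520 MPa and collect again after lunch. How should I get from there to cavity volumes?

Move the second collection to Wednesday, or you will have no high-pressure model to measure. These crystals lose all diffraction when taken continuously past 300 MPa. After a night at about 200 MPa, however, they can diffract well at 500 MPa and beyond.

Your medium is suitable, so load and collect the reference on Tuesday as intended. Then go to about 200 MPa and leave the cell there overnight. In the morning, climb to 520 MPa, check the pattern and cell dimensions, and collect from an unexposed region.

I would not trim the wait to a lunch break. Its minimum length hasn't been established, and neither has the reason it works. It is also unknown whether a very slow ramp or a wait at 520 MPa would serve instead.

For the analysis, refine both models with the same protocol and resolution cutoff. Calculate cavities with the same probe radius and treatment of waters, so that processing choices don't masquerade as compression. Before anything else, extend your booking to cover the extra night.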